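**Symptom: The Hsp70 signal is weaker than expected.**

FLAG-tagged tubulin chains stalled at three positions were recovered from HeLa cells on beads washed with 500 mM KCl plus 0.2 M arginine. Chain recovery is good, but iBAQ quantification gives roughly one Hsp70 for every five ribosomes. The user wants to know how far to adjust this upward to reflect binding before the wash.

**Possible cause:** The figure may already overstate chain binding. This buffer can dislodge the 40S, apparently letting Hsp70 bind exposed proteins such as eL24.

**Action:** Apply no adjustment. Divide mean 40S iBAQ by mean 60S iBAQ; a ratio far below one signals subunit loss. Compare Hsp70 among the stall positions, then identify its neighbours by crosslinking mass spectrometry. Uniform levels and solely ribosomal links suggest background, provided tubulin crosslinks elsewhere. Varying levels with tubulin links support engagement.

**Limit:** The mechanism is unproven. Use milder purification to investigate binding before the wash.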